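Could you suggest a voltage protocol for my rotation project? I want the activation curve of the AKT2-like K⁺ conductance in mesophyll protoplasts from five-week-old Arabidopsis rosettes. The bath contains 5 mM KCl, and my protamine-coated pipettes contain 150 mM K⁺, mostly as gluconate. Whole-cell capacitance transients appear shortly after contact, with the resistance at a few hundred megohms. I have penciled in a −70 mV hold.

Leaf protoplasts that open before a gigaseal forms often respond to sustained negative voltage with an inward current that grows until the cell is lost. Replace your −70 mV hold with a 0 mV command.

1. Set 0 mV before touching the cell. The current usually declines and stabilizes within ten minutes.
2. Check input resistance and access with small steps, since poor seals also pass little current near zero.
3. Apply one-second pulses from +120 to −160 mV in 20 mV decrements, each followed by a 30 ms ramp from +70 to −70 mV. Brief negative pulses are tolerated.
4. Rest at 0 mV for 20–30 seconds between sweeps.
5. Omit ordinary leak subtraction, because much of your conductance is already open.
6. Confirm that the ramp currents are linear, divide their slopes by membrane area, and fit a Boltzmann curve plus constant background against junction-corrected step voltage.

This holding advice reflects one laboratory's experience. If you need a more negative hold, first compare drift and survival in pilot cells.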